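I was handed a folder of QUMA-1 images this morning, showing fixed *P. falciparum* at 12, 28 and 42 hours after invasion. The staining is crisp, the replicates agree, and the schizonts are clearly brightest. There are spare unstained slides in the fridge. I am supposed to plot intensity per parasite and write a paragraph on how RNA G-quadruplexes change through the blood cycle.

The brightest stage is also the one with the most DNA. That bothers me, because QUMA-1 doesn't seem to keep the RNA selectivity it has in human cells. In fixed falciparum, much of the glow is nuclear and disappears with DNase, and only some goes with RNase. My plot could largely be tracking genome replication, and the replicates would agree just as nicely.

Could I subtract a standard amount? No, the evidence is slim and qualitative, so I need those spare slides. For every time point, I'll permeabilise them and run DNase at about 0.12 U/µl, RNases A and T1, both together, and plain buffer, all for an hour at 37°C. Then I'll apply 1 µM QUMA-1 and DAPI, leaving an extra slide unstained. If nuclear DAPI persists after DNase, I'll repeat the digestion.

Within each stage, (buffer − digested)/(buffer − unstained) will tell me roughly what each enzyme takes away. I'll measure nuclei and cytoplasm separately wherever I can resolve them. Only signal lost to RNase and retained after DNase gets called candidate RNA quadruplexes. Until then, my axis reads "QUMA-1 fluorescence", and my paragraph says it probably includes substantial DNA signal.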